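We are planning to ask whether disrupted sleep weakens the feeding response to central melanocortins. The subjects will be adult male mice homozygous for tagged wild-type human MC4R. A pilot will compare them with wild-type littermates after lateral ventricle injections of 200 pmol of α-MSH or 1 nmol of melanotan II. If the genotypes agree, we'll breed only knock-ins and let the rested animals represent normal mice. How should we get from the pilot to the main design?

A quick reading of that pilot would make an already less sensitive mouse your standard of normality. These males respond normally to both proposed injections, yet do not respond to about 40 pmol of α-MSH, which works in littermates. The pilot you need follows from what goes into an intake reading.

1. Intake depends on the individual and the time of day. Inject two hours before lights off, measure for five hours, and calculate F = intake after injection / that mouse's intake in the same hours the previous day.

2. Handling and injection also affect eating. Include vehicle in each genotype and calculate suppression as S(d) = mean F(vehicle) − mean F(d).

3. Suppression depends on the ligand. Your controls must respond normally to what mice themselves make, so use α-MSH. Agreement with melanotan II does not answer that question.

4. Above all, suppression depends on dose, and two curves that meet at a high dose can separate below it. You need a low dose with clearly positive S in littermates, plus one fivefold higher. Start with 40 and 200 pmol, delivered as 2 µL of 20 and 100 pmol/µL in artificial cerebrospinal fluid.

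5. The quantity of interest is D(d) = littermate S(d) − knock-in S(d). Test the genotype-by-dose interaction and estimate D at each dose. Separate significance tests within genotypes do not test D.

6. The doses must be informative. Increase the low one if littermates ignore it, and go lower if both genotypes respond maximally throughout. If knock-ins never respond, try a stronger agonist and examine surface expression.

7. Matching submaximal responses would support normal α-MSH sensitivity. Positive D at the low dose alone, the pattern to expect in these males, means reduced sensitivity. In that event, build the main study with wild-type littermates in both the rested and sleep-disrupted groups.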